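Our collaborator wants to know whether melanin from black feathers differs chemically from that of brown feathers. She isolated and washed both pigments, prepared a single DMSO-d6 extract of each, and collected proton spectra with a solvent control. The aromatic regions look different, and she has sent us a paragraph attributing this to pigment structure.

The difference could reflect compounds clinging to each powder, which no solvent control detects. In neuromelanin, barely a twentieth dissolves, letting removable material, including a 7.2 ppm peak, pass for pigment. That is unconfirmed for feathers, so she should check. Have her return each pellet to fresh DMSO-d6 two or three times, stirring very slowly for two days without sonicating. Each clear supernatant needs the same water suppression and several thousand scans. After a DOSY measurement to flag fast-moving small molecules, she should compare only the persistent, slowly diffusing signals.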